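When is identical treatment unfair? I've been reading about pectate lyases, enzymes that soften plant tissue. Some prefer acid and others alkali, so injecting them all into leaves in one buffer can make a capable enzyme seem almost dead.

An antibacterial enzyme fused to a peptide can likewise do nothing in near-neutral Tris buffer, yet kill in another buffer at the same pH. Nobody knows why, and its relatives may prefer other conditions. In both cases, whoever picks the condition helps pick the winner.

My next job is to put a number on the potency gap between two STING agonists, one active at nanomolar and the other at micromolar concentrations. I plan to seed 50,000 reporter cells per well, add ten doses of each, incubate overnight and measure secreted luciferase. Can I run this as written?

"Overnight" is my shared buffer. A slower agonist can keep gaining potency for hours after its rival levels off, so I'd be favouring it and calling the result a property of the molecules. The analogy doesn't tell me which is slower. Nor can I give each its best hour, as I'd give a lyase its best pH, because no hour yields the true ratio.

Since the gap may depend heavily on when I read, I'll collect full curves at 8 and 24 hours, wide enough for a 100-fold shift. I'll also blot for phosphorylated STING at 1, 2, 4 and 6 hours, using each compound's 8-hour EC80. If the EC50s shift unequally, I'll add times and quote each ratio separately.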